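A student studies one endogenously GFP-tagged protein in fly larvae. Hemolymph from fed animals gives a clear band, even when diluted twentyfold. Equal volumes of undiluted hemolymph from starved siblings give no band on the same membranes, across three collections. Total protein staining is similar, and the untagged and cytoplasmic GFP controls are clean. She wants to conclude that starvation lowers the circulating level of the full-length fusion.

Question 1. When does an empty hemolymph lane say little?

It says little when the fusion's detectability is unknown. Many circulating proteins are missed, so candidate lists need comparison with a panel of similarly tagged, known circulating proteins.

Question 2. Does that difficulty arise here?

It does not. The fed samples show that this very fusion is detectable on these membranes, even at a twentieth of its usual level.

Question 3. How should she proceed?

She should report that starvation reduces the circulating full-length fusion to below the detection limit, and show the dilution. No additional panel is needed.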